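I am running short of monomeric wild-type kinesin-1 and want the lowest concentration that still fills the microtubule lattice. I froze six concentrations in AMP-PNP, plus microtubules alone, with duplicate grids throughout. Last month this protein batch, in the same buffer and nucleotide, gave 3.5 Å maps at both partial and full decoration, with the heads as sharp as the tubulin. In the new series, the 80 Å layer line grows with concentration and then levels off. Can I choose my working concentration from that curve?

**Best answer:** Your heads resolve as sharply as tubulin even on a partly filled lattice, which shows that they bind rigidly under these conditions. You can use the curve.

The line's intensity goes roughly as f² × exp(−4π²σ²/80²), with f the occupied fraction and σ the root-mean-square axial displacement in ångströms. It becomes misleading when a mutation or a different nucleotide loosens the attached heads, because the lost signal then looks like lost protein. Such comparisons call for real-space density measurements and co-sedimentation. You have varied only the concentration of a rigid binder, so the exponential is effectively constant and cancels in a ratio.

Proceed in the ordinary way:

1. Pick intact microtubules from every grid, without favoring the well-coated ones. Keep box length, pixel size, protofilament number and defocus range the same across the series.

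2. Rotate the segments to a common axis and average their power spectra for each grid.

3. Integrate the 80 Å line and subtract the neighboring background to obtain I.

4. Take I_bare from the microtubules alone and I_saturated from the plateau. Estimate relative occupancy as f ≈ √[(I − I_bare)/(I_saturated − I_bare)]. The square root matters most here, since a quarter of the plateau signal corresponds to about half coverage. If coated and naked filaments appear side by side, estimate f for each filament before averaging.

5. Resample the micrographs to get error bars, and check that the duplicate grids agree.

6. Plot f against concentration and find the first point that is indistinguishable from the plateau.

Work slightly above that concentration to allow for variation in pipetting and blotting, and keep the amount of microtubules unchanged. There is no need to spend your remaining protein on a separate binding assay.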